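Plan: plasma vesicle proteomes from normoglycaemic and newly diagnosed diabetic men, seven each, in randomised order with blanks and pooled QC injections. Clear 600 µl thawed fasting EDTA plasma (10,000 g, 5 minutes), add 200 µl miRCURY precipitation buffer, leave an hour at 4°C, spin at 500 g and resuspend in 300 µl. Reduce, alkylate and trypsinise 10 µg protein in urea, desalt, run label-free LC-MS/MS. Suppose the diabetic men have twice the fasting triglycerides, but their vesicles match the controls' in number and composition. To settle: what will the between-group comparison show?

Precipitation buffers of this kind use a polymer to lower the solubility of large particles, with no selectivity for vesicles. Lipoproteins come down too, along with some abundant plasma protein, and they outnumber vesicles in plasma by several orders of magnitude. The 10,000 g spin will not clear them, and fasting removes most chylomicrons but leaves VLDL, which carries most fasting triglyceride. Twice the triglyceride therefore means substantially more VLDL and remnant material in the diabetic pellets.

The comparison will probably show differences even though the vesicles are identical. ApoC-II, apoC-III, apoE and probably apoB should be higher in the diabetic group, although with seven men each, not all may reach significance. Because a fixed 10 µg is digested, the extra lipoprotein may also make true vesicle proteins look somewhat lower. Randomisation, blanks and pooled QCs cannot correct this, since the difference is already in the samples.

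To compare vesicles, separate them by size exclusion combined with a density gradient, or by immunocapture, and check residual apoB against CD9 and CD81.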